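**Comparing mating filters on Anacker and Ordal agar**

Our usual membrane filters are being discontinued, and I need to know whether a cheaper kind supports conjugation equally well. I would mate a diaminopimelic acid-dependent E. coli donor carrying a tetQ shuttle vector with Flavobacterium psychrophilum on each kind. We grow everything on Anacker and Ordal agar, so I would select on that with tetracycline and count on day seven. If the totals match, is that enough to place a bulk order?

**Accepted answer**

Matching totals could come from filters that support very different amounts of transfer. On tetracycline plates, F. psychrophilum can yield hundreds of colonies within a week with no plasmid in the donor at all. That is established for one strain on TYES, so on your agar I would consider the numbers unverified until a plasmid-free mating stays blank.

Add that mating to your comparison for each filter. Use the same donor strain without the vector, plate it as heavily as the real sample, and keep it for a full seven days or longer. Empty control plates mean you can stay with tetracycline and confirm clones as usual.

If colonies appear there, move to the vector I would choose by default for this species, with a gentamicin marker replacing the tetQ coding sequence. On TYES with 10 µg/mL gentamicin and no diaminopimelic acid, the background is largely prevented and real transconjugants arrive in about three to four days.

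Order the cheaper filters once they match the old ones in a run with blank controls and clones confirmed by plasmid extraction.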